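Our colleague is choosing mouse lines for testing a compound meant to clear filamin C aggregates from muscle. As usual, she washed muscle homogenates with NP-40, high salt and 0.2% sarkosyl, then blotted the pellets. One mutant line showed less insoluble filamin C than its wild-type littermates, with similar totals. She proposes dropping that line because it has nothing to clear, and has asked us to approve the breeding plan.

A pellet washed this gently still contains actin, and probably the functional filamin C attached to it. That pool can dwarf any aggregates, so its loss could halve the band in the very line she needs. Keep the line for now, and record possible loss of cytoskeleton-bound protein, with aggregation unresolved and possibly increased.

The choice should rest on a harsher preparation. Keeping everything cold, take fresh aliquots through two extractions in 0.5% Triton, two washes in 1.6 M sucrose with Triton, a 16-hour DNase digestion in 1 M NaCl with magnesium and calcium, an enzyme-free wash, and two washes in 0.5% sarkosyl. From the sucrose onward, pellet at 130,000 × g for 45 minutes. Simply adding more sarkosyl may not suffice.

First tune the washes on spare muscle until actin is undetectable and a known aggregate survives. This matters because support for the approach comes from a single brain protein. Then compare each line with its littermates, scoring faint bands blind as present or absent, and select lines with excess filamin C in these pellets.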